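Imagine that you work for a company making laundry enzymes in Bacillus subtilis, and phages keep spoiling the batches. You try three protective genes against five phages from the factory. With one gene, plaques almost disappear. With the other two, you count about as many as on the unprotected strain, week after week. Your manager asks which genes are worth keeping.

All three might be. Plaque counts can stay level when infected cells release fewer phages, and repetition cannot fix that. Before judging, measure multiplication in broth for every pair, where smaller yields compound each cycle.

Give equally growing test and control cultures one phage per thousand cells. Sample after hundredfold amplification in the control, before its plateau. Remove the cells, titer on an unprotected strain, and take log10(control titer / test titer), averaging three biological replicates. Broth can reveal stronger protection, but the evidence covers one defense family, so read it beside your plates.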